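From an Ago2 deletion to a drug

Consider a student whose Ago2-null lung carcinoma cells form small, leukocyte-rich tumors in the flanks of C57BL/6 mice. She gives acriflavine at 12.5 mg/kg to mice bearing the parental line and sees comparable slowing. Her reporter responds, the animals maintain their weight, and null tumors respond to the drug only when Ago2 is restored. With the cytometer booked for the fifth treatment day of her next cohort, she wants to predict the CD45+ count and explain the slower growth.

A tumor's leukocyte count reflects both the signals that attract immune cells and the body's ability to supply them. Deleting Ago2 in the graft acts on the tumor side, but acriflavine reaches both. It also inhibits topoisomerases and can injure dividing cells. The student should therefore expect about half as many leukocytes as with vehicle, even though deletion can raise them severalfold. None of her controls measured immunity.

She should count CD45+ cells and subsets per milligram on day five and later, adding blood, spleen and treated null tumors if numbers decline. She should also calculate R, the intervention's mean tumor volume over its control's, in normal and Rag2-deficient mice, and test the intervention-by-host interaction on log volumes. Without T and B cells, R is likely to approach 1 for deletion yet remain low for acriflavine. A mismatch in either test disqualifies the drug as a substitute, leaving the immune claim to rest on genetics.

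These expectations rest on one model and dose, and other laboratories' findings vary, so she must verify them. Leukocyte toxicity is unproven, and inhibition of host Ago2 could also contribute.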